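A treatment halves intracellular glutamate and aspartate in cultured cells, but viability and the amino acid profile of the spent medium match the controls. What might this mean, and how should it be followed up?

My best bet is that the cells are making less glutamate from glutamine or transamination, with aspartate following because the two are linked through the aspartate aminotransferases. Unchanged medium doesn't exclude this, since modest changes in uptake disappear against millimolar glutamine. Cells can also remain viable while dividing more slowly.

First, check the rest of the intracellular profile. If essential amino acids such as leucine and phenylalanine have also halved, suspect normalisation, smaller cells or extraction losses. Repeat with cell counts and volumes from parallel wells, a wash lasting only seconds, and immediate extraction in cold 80% methanol.

If the drop is selective, look at neighbouring metabolites. A higher glutamine to glutamate ratio suggests reduced glutaminase activity. A higher lactate to pyruvate ratio suggests impaired respiration, which limits aspartate synthesis and can be checked by oxygen consumption. Increased use for glutathione or nucleotides is the next possibility, followed by efflux through volume-regulated anion channels, which usually lowers taurine too. Efflux is easy to miss, because 10 nmol released into 2 mL adds only 5 µM, so test it over 30 to 60 minutes in a small volume of medium lacking both amino acids.

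If these are patient-derived glioblastoma monolayers in serum-free physiological medium, they may clear its glutamate within hours, hiding slower uptake. Not all cultures do, so check whether spent glutamate is near zero in both groups, and if so, compare uptake in the first hours after feeding.

The most useful next experiment is to measure pools at 1, 6 and 24 hours, then trace uniformly labelled 13C glutamine at the earliest affected time, sampling at about 15 minutes, one hour and four hours. Slower formation of M+5 glutamate despite normal glutamine labelling supports reduced synthesis, while a shift from M+4 to M+3 aspartate suggests reductive metabolism. Compare labelled amounts as well as fractions, since a smaller pool labels faster at the same flux.

Finally, count cells over three days. If growth slows, try rescuing with 1 mM pyruvate for a redox limitation, 1 to 2 mM dimethyl alpha-ketoglutarate for carbon supply, or 10 to 20 mM pH-adjusted aspartate. If growth is normal, the smaller pools may simply be sufficient in this medium.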